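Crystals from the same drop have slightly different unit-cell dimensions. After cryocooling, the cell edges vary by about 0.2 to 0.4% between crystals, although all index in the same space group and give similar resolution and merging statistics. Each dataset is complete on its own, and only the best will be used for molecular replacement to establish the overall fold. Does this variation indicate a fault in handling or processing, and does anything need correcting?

No, nothing needs correcting. Differences of 0.2 to 0.4% are normal for cryocooled crystals, even from one drop, and reflect small differences in cooling rate, cryoprotectant exposure and water loss during mounting. Such variation mainly matters when merging crystals or comparing them for isomorphous phasing, and molecular replacement is untroubled by it.

Choose the best dataset by resolution, CC1/2, completeness and freedom from ice rings or radiation damage, and use its own refined cell throughout. Keep the others, and if you later refine the same model against one, match the indexing and carry over the free R flags.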